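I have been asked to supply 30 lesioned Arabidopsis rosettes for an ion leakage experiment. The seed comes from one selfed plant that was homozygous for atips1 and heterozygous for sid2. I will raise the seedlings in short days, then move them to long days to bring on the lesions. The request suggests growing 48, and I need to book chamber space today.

Segregation ratios depend on what the heterozygote looks like, and that can change with trait and background. Although sid2 is normally recessive, one defective copy prevents lesions in atips1. Only the quarter of my plants with two functional SID2 copies should be usable, so 48 would give me about 12. The request presumably counted on 36.

I need to choose N so that Np − 2√(Np(1−p)) reaches 30, which gives about 97.5% confidence. With p = 0.25, that means 165 plants. Allowing for 90% germination, I will sow 185 seeds.

The evidence for this dominance covers only one allele combination, so I should check ours. I will genotype a small early batch and see whether the heterozygotes stay clean beside atips1 single mutants. Light, day length and age at transfer must match, since plants induced later form fewer lesions. The lesioned siblings should all carry two functional copies.

If anyone wants my clean leftovers as double mutants, I must genotype them first, because about two thirds will be heterozygous.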